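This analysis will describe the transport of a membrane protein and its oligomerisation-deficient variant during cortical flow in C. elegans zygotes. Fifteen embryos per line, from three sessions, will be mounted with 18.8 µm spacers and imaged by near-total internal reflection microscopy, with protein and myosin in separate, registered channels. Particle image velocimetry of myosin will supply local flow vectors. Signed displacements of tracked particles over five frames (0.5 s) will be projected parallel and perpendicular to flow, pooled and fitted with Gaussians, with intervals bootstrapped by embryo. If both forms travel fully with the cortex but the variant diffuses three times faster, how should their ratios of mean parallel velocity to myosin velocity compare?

Your method works most easily on bright, sparse particles that stay in focus and move little between frames, so the question is whether these proteins are close enough to that ideal. The spacers should flatten a patch of cortex for imaging, and myosin provides good texture for velocimetry. Diffusion will dominate individual displacements, but because you keep their signs, it widens the Gaussian without moving its centre.

I did consider whether the procedure could manufacture drift along the flow. That would require an error that knows the flow direction, such as flow-guided linking, myosin bleed-through or whole-embryo movement. Your directions come from a separate channel, random localisation errors cancel, and a fixed registration offset drops out of displacements. An artefact would need to supply much of the roughly 50 nm expected in 0.5 s at 0.1 µm/s, and nothing described is likely to do that. A perpendicular mean near zero is a useful check, although it cannot exclude an error strictly along the flow.

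The variant is the less ideal particle, because its longer steps are more easily dropped or mislinked, which would lower its apparent drift. For illustrative diffusion coefficients of 0.1 and 0.3 µm²/s, its steps are about 0.25 µm per axis per frame. With sparse spots and a search radius near 1 µm, that bias should be small. Its spread over 0.5 s would be about 0.55 µm, against 0.32 µm for the normal protein, so you would need roughly 12,000 and 4,000 independent displacements, respectively, for a 10% standard error.

You should expect both ratios to be close to 1, with no systematic difference between them. The variant's distributions should be about 1.7 times wider in both directions, and its ratio less precise for the same number of tracks. Both perpendicular means should be near zero.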